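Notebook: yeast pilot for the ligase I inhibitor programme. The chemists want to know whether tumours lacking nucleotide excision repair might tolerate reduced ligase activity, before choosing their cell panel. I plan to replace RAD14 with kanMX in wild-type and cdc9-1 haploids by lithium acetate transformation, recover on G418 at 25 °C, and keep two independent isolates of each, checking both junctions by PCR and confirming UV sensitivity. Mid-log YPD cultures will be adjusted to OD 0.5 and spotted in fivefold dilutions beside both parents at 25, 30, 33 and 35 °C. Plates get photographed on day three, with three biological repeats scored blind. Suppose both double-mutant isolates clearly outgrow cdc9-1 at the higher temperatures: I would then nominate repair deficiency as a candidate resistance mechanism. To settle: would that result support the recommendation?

Better growth of the double mutant would have a plausible explanation, since excision repair creates nicks that need ligating, and removing it might spare a weakened ligase. The question is whether anything else could give the same plates.

Spontaneous suppressors or reversion of cdc9-1 are possible, especially after a transformation heat shock. Recovery at 25 °C limits selection, however, and agreement between two independent isolates makes this less likely. Unequal loading should show at 25 °C, while the rad14 single mutant would reveal a general growth advantage at higher temperatures.

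The more serious risk is something both isolates share by construction. Replacing RAD14 removes local sequence and inserts a strongly transcribed cassette, which can alter neighbouring genes. As I recall the locus, RAD14 lies immediately beside ERG2, a sterol biosynthesis gene, which you can confirm on the genome map. Disturbing sterol synthesis could change stress responses and growth rate enough to help a temperature-sensitive mutant, without obviously benefiting wild type. Both junctions would be correct, both isolates would agree, and both would be UV sensitive. Those checks establish that repair is lost, but cannot establish that its loss caused the rescue.

That distinction matters because cdc9-1 encodes a heat-sensitive protein. Anything that stabilises it or increases its abundance could restore growth without making cells more tolerant of low ligase activity. With no deliberate DNA damage, excision repair probably also contributes few nicks compared with Okazaki fragment synthesis, so strong rescue would be somewhat surprising.

I am fairly confident that this result alone would risk misdirecting the cell panel, so I would make two additions. Restore RAD14 on a centromeric plasmid, alongside an empty vector, and require both UV resistance and the original temperature sensitivity to return. Also delete an unlinked repair gene, such as RAD2, in cdc9-1 and require similar rescue. If both hold, nominate repair deficiency as a candidate.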